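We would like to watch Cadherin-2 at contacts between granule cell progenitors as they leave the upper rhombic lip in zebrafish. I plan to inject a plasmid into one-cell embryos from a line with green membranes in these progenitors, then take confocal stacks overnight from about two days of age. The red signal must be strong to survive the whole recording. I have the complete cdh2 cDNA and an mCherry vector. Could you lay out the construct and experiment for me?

Most people would fuse mCherry to the whole protein and, if cells stalled, cut out the adhesive region. The full-length fusion has been reported to arrest these progenitors, on slight evidence. The fallback is a dominant negative: with the tail still present, strongly expressing cells remain polarized but do not enter chains. Either form, overexpressed from mRNA, badly deforms the hindbrain.

1. Make two changes to your cDNA. Delete EC2 through EC4, and put mCherry in place of the cytoplasmic tail. Leave the rest intact. Bright cells carrying this protein set off and travel with their neighbors. Don't economize by making one change, since neither has been shown to be enough.

2. Put it under a heat-shock promoter, inject for mosaic expression and induce around the start of migration. You cannot assume the same tolerance with a constitutive promoter.

3. At the brightness your overnight recording needs, film red cells alongside green-only neighbors. Prepare siblings with the dominant negative to show what disruption looks like.

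4. Score departure, entry into chains and heading. Cells that lose Cadherin-2 at this stage stay elongated and move at normal speed while wandering singly, so those two features prove nothing about tolerance.

5. If red cells stall or stray, try weaker expression and run the comparison again.

6. Separately, confirm that the reporter colocalizes and co-immunoprecipitates with full-length Cadherin-2 carrying another tag. The two come down together from cultured-cell extracts, although imaging support for their overlap in embryos is limited. Use your green membranes to identify surface clusters.

The reporter is meant to pair sideways with the cell's own cadherin, but that pairing and a match to native distribution remain unproven. For native quantities, try tagging the endogenous gene first. Don't use this construct for tail regulation, or for mutant rescue, at which it reportedly fails.

Build the double deletion, and begin describing contacts once red cells migrate like their green neighbors.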